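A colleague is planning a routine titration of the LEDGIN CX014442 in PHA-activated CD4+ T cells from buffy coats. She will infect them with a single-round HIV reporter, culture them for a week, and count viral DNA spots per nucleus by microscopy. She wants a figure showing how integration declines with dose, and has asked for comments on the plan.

Waiting a week for unintegrated DNA to clear is the natural choice, but here it distorts the curve. Untreated cultures lose copies sharply after day 3, whereas cultures dosed above the IC50 keep theirs. Imaging also counts unintegrated DNA, and her spots could even rise with dose.

She should run background-corrected Alu-LTR qPCR, normalized to CCR5, on days 3 and 7. A late-to-early ratio that varies with dose rules out reading late counts as initial integration. Day 3, though not proven more accurate, should supply her main curve, with day 7 alongside.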